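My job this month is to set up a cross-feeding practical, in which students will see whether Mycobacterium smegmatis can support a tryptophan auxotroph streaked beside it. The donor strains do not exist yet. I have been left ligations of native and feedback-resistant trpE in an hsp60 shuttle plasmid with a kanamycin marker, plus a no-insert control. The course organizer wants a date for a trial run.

Any date I promise depends on obtaining the resistant donor, and routing it through DH5α could stall me indefinitely. That promoter runs constitutively in E. coli too, where an enzyme with no brake is probably harmful. Success with native trpE would offer no reassurance, and neither would rich plates or the lack of a partner subunit on the plasmid.

So I'll make competent M. smegmatis first, exchange the resistant ligation into water, and electroporate most of it directly. I'll spread everything on 25 µg/mL kanamycin and allow three to five days. The no-insert plate will tell me how widely to screen by junction PCR. Digests and sequencing of the promoter and complete gene will use PCR products, so this plasmid never has to survive in E. coli. Then I'll look for reduced fluoro-anthranilate susceptibility on tryptophan-free medium.

This precaution has little evidence behind it and is unproven for my species. Leftovers of both ligations in DH5α will let me check it. I'll offer a provisional date three weeks out, subject to sequencing.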